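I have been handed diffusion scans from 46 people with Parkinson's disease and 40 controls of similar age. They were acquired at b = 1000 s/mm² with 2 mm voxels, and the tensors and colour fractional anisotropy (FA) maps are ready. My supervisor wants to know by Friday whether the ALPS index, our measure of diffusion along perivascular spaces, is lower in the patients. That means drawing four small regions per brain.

The index is (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc), so what else could raise Dxx? Left–right axons could. A minority of them would leave a voxel blue or green with ordinary FA, so picking the purest colour won't protect me. If disease thins those axons, the inflation won't cancel between groups either.

I need a map that shows crossings. I'll divide the middle eigenvalue by the smallest and black out colour FA wherever λ2/λ3 exceeds 1.8. That cutoff is empirical, so before fixing it I'll check on pilot scans that known crossings disappear and coherent tracts survive.

With diagnoses hidden, I'll find the slice through the lateral ventricle bodies that best separates the bands. Each blue projection band and green association band gets a 2 × 2 voxel region, clear of black voxels and lesions.

I'll also draw independently on the ordinary map and report both indices. I expect lower masked values, partly by construction, since λ2/λ3 resembles ALPS. Shallow or sparse crossings will still slip through, and I shouldn't call either number glymphatic function.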